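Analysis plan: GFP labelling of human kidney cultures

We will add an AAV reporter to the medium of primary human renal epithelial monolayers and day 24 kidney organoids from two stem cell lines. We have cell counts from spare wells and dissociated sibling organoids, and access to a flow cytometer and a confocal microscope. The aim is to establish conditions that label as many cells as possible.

Capsid will be the first variable tested, with AAV6 as the lead candidate. In renal monolayers it is expected to label nearly all cells, whereas AAV2 reaches roughly a tenth and AAV9 a few percent. Testing only those two familiar vectors could therefore select a poor performer.

All three capsids will carry an identical cassette at 100,000 vector genomes per cell. Organoids will remain intact and suspended, one per low-adhesion well.

The primary outcome is the GFP-positive percentage of live single cells at 72 hours, gated on untransduced controls and reported separately for each culture type and line. We anticipate AAV6 fluorescence through most of each organoid, but the supporting evidence is limited and image-based. Sections will therefore be scored for core labelling, with LTL marking proximal tubules and PODXL marking podocytes.

If a capsid is also weak in monolayers, its failure will not be attributed to penetration alone. Dose will be varied only after capsid selection, and we will adopt the lowest that gives adequate coverage with viability and injury markers unchanged.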